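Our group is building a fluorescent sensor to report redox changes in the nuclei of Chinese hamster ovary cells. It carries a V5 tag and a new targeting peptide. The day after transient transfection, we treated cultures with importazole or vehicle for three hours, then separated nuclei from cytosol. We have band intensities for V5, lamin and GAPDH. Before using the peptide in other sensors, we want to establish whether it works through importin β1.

Repeat the experiment with a non-nuclear V5 protein expressed in parallel from the same promoter, giving both constructs drug and vehicle. The need for it follows from how a band arises.

A compartment's signal is proportional to the total amount of sensor, T, times the share located there. With a nuclear share f, the nuclear band follows Tf and the cytosolic band follows T(1 − f). Reading nuclear loss directly as blocked import assumes that T is fixed. Yet importazole can lower T for transiently expressed proteins within three hours, while long-lived loading markers barely move. Both bands may then fade despite a real block.

1. Check each fraction for contamination using lamin and GAPDH. Set N = nuclear V5 / lamin and C = cytosolic V5 / GAPDH.
2. Write the nuclear retention, using d for drug and v for vehicle: N_d/N_v = (T_d/T_v) × (f_d/f_v).
3. Write the cytosolic retention: C_d/C_v = (T_d/T_v) × (1 − f_d)/(1 − f_v).
4. Divide to obtain R = (N_d/N_v) / (C_d/C_v). The totals cancel, so a uniform loss gives one, and a smaller nuclear share gives less than one.
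5. Read the general decline from the control's cytosolic retention, and background from its nuclear band. Do not trust R if the sensor's nuclear signal approaches that background.
6. Calculate R within each of three or more independent experiments. Credit the importin β1 route only if nuclear loss exceeds the general decline, R is consistently below one, and the control's nuclear signal does not fall similarly.

Finally, measure T directly in unfractionated lysate for both constructs under both treatments. The evidence for a decline comes from a few related proteins in HeLa cells, and findings elsewhere are mixed, so hamster cells may differ. The control may also turn over differently from the sensor. If totals fall steeply, test viability and reduce the dose or exposure time.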